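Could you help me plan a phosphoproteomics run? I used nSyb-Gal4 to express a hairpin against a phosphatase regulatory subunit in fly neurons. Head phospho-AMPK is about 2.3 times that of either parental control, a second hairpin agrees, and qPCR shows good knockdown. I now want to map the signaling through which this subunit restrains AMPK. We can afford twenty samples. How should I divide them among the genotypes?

Run another blot before committing those samples. Neuronal hairpin expression can itself roughly double or triple head phospho-AMPK, even without a fly target. Your parental controls lack a driven hairpin, and both knockdowns could share this effect, whatever qPCR shows.

Cross nSyb-Gal4 to matched GFP and luciferase hairpins and two hairpins against unrelated genes. Rear and blot them alongside your knockdowns, then calculate knockdown divided by non-targeting signal, with a confidence interval. If your knockdowns clearly exceed all these controls, assign five samples to each knockdown and each non-targeting line. Otherwise, postpone the run.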